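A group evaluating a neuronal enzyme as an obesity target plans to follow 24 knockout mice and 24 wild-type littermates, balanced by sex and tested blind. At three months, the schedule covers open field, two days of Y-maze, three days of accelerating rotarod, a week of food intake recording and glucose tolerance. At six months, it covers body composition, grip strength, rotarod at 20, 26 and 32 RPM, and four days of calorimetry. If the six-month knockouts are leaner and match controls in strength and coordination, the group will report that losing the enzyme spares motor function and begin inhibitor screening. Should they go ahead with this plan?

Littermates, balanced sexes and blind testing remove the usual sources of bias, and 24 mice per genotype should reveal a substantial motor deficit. Because the conclusion rests on finding no difference, it is worth asking whether anything earlier in the schedule could shrink one. The accelerating sessions could, as they are three days of training on the same apparatus. Controls may soon approach their best while mildly impaired knockouts learn ways to catch up, so treating both alike does not cancel the effect. Motor skills can last for months and may transfer between protocols. How much would be hidden is unknown, but the bias favours declaring the target safe, and normal early scores cannot vouch for coordination at six months.

The simplest remedy is to drop the three-month rotarod, which the decision does not use. The test at 20, 26 and 32 RPM then becomes each animal's first encounter with the rod. Its results should be examined trial by trial within each sex, allowing for body weight. With that change the study can proceed, and screening is justified if the knockouts are leaner and show no meaningful motor deficit.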